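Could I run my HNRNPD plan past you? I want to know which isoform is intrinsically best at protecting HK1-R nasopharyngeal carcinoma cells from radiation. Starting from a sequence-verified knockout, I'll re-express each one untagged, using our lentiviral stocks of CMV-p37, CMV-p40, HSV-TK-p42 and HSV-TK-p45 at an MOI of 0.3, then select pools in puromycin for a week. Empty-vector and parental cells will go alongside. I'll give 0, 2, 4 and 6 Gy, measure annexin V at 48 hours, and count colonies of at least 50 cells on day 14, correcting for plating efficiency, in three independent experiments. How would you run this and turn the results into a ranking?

Your colony counts and annexin V signal will respond to total protective activity, which depends on both how much HNRNPD a cell makes and how well that isoform works. Here, p37 and p40 use CMV, while p42 and p45 use the much weaker HSV-TK promoter. The gap is often severalfold to tenfold or more, easily enough to mask differences between related isoforms. An MOI of 0.3 gives mostly single integrations, but neither that nor puromycin selection equalises expression.

If all four isoforms were equally active, you would probably still see p37 and p40 rescue best, reproducibly, with normal-looking controls. Dividing survival by band intensity would not fix this, because rescue can saturate and excess protein can be harmful.

These stocks therefore cannot give you an intrinsic four-way ranking. I would reclone all four into one backbone with the same promoter, ideally doxycycline-inducible, and titrate each to matched, near-parental protein levels, using an antibody against a shared region. Then run your radiation series, fit linear-quadratic curves to survival corrected for plating efficiency, and rank by the dose giving 10% survival, if reached, relative to empty vector. Use annexin V as supporting evidence. Your existing stocks allow only provisional comparisons of p37 with p40 and p42 with p45, after checking protein levels.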